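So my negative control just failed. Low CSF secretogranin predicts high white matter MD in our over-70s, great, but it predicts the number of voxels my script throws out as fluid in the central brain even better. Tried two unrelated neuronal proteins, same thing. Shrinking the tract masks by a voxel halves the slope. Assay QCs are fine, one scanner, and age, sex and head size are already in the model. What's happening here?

My best bet is that ventricular size is driving both measures. Your discarded voxels are probably a rough ventricle volume. Larger CSF spaces tend to go with lower concentrations of many brain-derived proteins, possibly through dilution or altered turnover, while fluid in tract edges inflates MD. CSF diffusivity is about four times that of white matter, so a little is enough. That fits both the unrelated proteins and the erosion result. Head size won't correct it, and neither an FA threshold nor adjusting for white matter volume rules it out.

Segment the ventricles on T1, regress their volume on intracranial volume, and add the standardized residual to the model. Refit each protein and region in the same participants, judging by how much the slope shrinks, and compare periventricular with distant white matter. If the slope collapses and was concentrated beside the ventricles, partial volume is the likely explanation. Overlay the masks on your ten largest-ventricle brains too, since misregistration would do the same and needs a study-specific template or native-space tracts.

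For the rerun, use eroded masks and free-water correction if you have multishell data, as single-shell fits are poorly constrained. Adjust for overall protein level using Aβ40 or the mean of your two other proteins.

Two biological explanations remain. Periventricular lesions raise MD, so exclude FLAIR hyperintensities and see whether the slope drops. Atrophy could also lower neuronal proteins while enlarging ventricles, so check whether cortical thickness explains the association. Ventricular adjustment could then remove real signal, so report both models with confidence intervals.

If nothing survives in tract cores after these adjustments, report that the association can't be separated from ventricular enlargement, without claiming a secretogranin-specific effect.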